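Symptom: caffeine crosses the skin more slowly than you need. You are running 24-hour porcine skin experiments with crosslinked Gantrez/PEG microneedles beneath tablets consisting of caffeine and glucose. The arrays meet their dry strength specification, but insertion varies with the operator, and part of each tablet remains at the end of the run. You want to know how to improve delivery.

Work through the ordinary causes of slow permeation. Gantrez/PEG can shed tips in skin when its reservoir is rich in hydroxypropyl-β-cyclodextrin, and that would justify reconsidering the hydrogel before optimising delivery. Your tablets contain only caffeine and glucose, so that cause is absent and you can keep these arrays.

Apply them with a consistent force and verify insertion depth. Check that the gel swells and that the tablet sits flat against it and becomes wet. Clear any bubbles beneath the skin, then repeat the run and compare cumulative permeation in the normal way.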